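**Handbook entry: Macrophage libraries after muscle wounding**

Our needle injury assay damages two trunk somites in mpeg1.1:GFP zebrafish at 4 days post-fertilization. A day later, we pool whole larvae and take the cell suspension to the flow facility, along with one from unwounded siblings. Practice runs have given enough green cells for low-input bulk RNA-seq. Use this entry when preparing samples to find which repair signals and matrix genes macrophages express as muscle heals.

A bulk library pools RNA from every cell the sorter accepts, and this reporter lights up cells that transcribe *mpeg1.1*. By day five, those include metaphocytes, dendritic-like cells, NK-like cells and neutrophils. Tightening the green gate cannot establish which are macrophages. Small admixtures matter: contaminants supplying a tenth of the RNA, with fiftyfold higher expression of a gene, raise its signal about sixfold (0.9 + 0.1 × 50).

1. **Breed in an independent macrophage label, such as red *mfap4*.** This matters most, because GFP alone is ambiguous. Give neutrophils a third color if you can. Skip *irg1/acod1*, which may leave about half the responders unlabeled.

2. **Use cold trypsin on ice, adding 1 µM actinomycin D to digestion and wash solutions.** Dissociation otherwise provokes its own transcription.

3. **Bring nontransgenic, single-color and fluorescence-minus-one samples.** They show where each channel's background ends.

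4. **Collect red-and-green cells.** First remove dead cells, doublets, autofluorescent events and labeled neutrophils, which could otherwise enter that gate.

5. **Test the sort by qPCR, because its benefit is reasoned and still needs confirming.** Relative to GFP-only and total green cells, double-positives should lose metaphocyte *cldnh*, dendritic-like *flt3* and *spock3*, NK-like *eomesa* and *gata3*, and neutrophil *mpx*. Include *rbp4*, *sparc* and *col1a2*, whose unidentified source could pass for matrix-producing macrophages. Scrutinize dendritic-like markers, as those cells may carry both colors.

6. **Count stray cells by in situ hybridization or single-cell sequencing.** Their share depends on line, age and digestion. Look for macrophages lost among GFP-only cells, then keep the gates constant.

7. **Revisit the markers after sequencing.** A joint rise within one population's set points to contamination.

If no second label proves reliable, total the macrophage counts from single-cell sequencing for each biological replicate, or call the bulk samples "mpeg1.1-positive cells."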